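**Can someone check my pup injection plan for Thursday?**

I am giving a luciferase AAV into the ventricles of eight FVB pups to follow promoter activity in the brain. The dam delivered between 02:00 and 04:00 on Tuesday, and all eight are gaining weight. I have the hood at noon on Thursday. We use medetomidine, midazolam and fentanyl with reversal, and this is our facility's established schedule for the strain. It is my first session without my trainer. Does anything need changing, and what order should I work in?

**Best answer:** Your plan can stand. This combination causes trouble in mice under about 48 hours old, which wake after the antagonists but die some 12-24 hours on. Yours will be 56-58 hours old, comfortably within the tolerated 48-72 hour window. Further delay would only risk reducing spread, so follow the normal routine.

1. On Thursday morning, count the pups and make sure they are still feeding. Reconsider if any have died, since such litters can fail without treatment.
2. Weigh each pup and use the doses agreed with your vet. The standard subcutaneous amounts are medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg, in a total of 2.5 µL/g.
3. Calculate each drug as volume (µL) = dose (mg/kg) × weight (g) ÷ concentration (mg/mL). For a 2 g pup, midazolam at 5 mg/mL comes to 2 µL, within a total mixture of 5 µL.
4. Keep the pups warm and allow 5-10 minutes for deep anaesthesia. Confirm the depth before inserting the needle.
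5. Inject the vector slowly, using at most 2 µL per ventricle.
6. Within 30 minutes of induction, give the antagonists, customarily atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg. Have other pain relief in place, because naloxone cancels the fentanyl's analgesia.
7. Return the warm, active pups to their mother. Look at their breathing, colour and milk spots repeatedly over the first 24 hours, overnight included, and daily thereafter.
8. At the endpoint, confirm the distribution by histology. Capsid, titre and injection sites are the things to adjust if it disappoints.

That is all ordinary care for this procedure, and there is no reason to move your noon booking.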